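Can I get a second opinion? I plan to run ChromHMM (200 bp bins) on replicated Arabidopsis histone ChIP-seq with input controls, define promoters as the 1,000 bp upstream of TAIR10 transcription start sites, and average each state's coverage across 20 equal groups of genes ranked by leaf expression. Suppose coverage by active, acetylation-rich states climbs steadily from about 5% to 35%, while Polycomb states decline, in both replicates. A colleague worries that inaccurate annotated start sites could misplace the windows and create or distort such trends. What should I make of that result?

I first ask whether start-site errors would cancel across the expression groups. Random errors would mostly blur the trend, but these need not be random, because highly expressed genes have better transcript evidence, while silent genes are more often annotated from the start codon. Both replicates use the same annotation, so their agreement cannot settle this.

So I consider size and direction. A rise from 5% to 35% amounts to 300 bp of every window changing state. To manufacture it, the errors would have to shift windows by at least several hundred bases on average, progressively across 20 groups. Arabidopsis 5′ untranslated regions are typically only around 100–200 bp, so I would expect most errors to be about one bin or less. The direction is unhelpful to the objection too. A missing untranslated region moves the window towards the gene, where active marks are strongest, which would if anything raise coverage for poorly expressed genes. Annotating well-expressed genes from their longest transcripts moves their windows away from those marks. Both would flatten the rise. Polycomb domains commonly span whole genes and their flanks, so small shifts would hardly produce their decline.

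I also wonder about neighbours, since in this compact genome 1,000 bp upstream often includes part of another gene. That contributes chromatin belonging to something else, and shared divergent promoters may add a little to the trend, but mostly I would expect it to dilute the contrast.

I would take the result at face value: more highly expressed genes have more active, acetylated chromatin and less Polycomb chromatin upstream. Start-site errors could alter the exact percentages but are very unlikely to create that pattern. It remains an association, without showing that the states drive expression. To reassure your colleague, you could repeat the plot for genes with experimentally mapped start sites and no close upstream neighbour, where I expect the same trends.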